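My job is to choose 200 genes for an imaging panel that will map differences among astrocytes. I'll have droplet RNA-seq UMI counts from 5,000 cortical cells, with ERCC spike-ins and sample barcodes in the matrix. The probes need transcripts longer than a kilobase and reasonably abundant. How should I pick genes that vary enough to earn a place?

I need a noise floor, and the spike-ins offer an easy one. But that means letting one set of molecules speak for a different set, and I'd get back the first set's behaviour under a new label. Chemists meet this with molecular shuttles: an NMR shift learned on plain rings reverses when the ring carries a porphyrin, probably through folding.

That only tells me to be wary. The particular fact is that ERCCs can be much noisier than endogenous transcripts, for reasons still unknown. An inflated curve penalises abundant genes most, and those are the ones I can image.

So I'll exclude the spike-ins and use a Poisson floor, which endogenous genes in uniform controls can follow almost exactly after allowing for depth. Fitting the astrocytes themselves would absorb my signal. Keeping only the n cells identified as astrocytes, with gene counts k and endogenous totals N, I'll calculate M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). The evidence across labs is mixed, so I'll see whether an RNA-only control on our chemistry gives V near M. If so, I'll fill the panel with eligible genes whose V/M most clearly exceeds Poisson simulations.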